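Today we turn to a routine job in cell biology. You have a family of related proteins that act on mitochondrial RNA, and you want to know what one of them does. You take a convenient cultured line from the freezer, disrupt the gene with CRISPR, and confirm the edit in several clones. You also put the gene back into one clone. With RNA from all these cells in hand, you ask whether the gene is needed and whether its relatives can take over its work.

Both questions assume that the starting cells made these proteins, and the label "wild type" does not promise that. A HAP1 stock can lack detectable FASTKD2 while expressing the other five FASTK members. Delete FASTKD2 there and you remove nothing. Delete a relative and two members are gone. Extra clones and rescue will not warn you, since they share that background. Laboratories get different results on this, and the effect on other knockouts is untested, so you must examine your own cells.

The first step therefore matters most. Before ordering guides, or before interpreting existing clones, measure the target and every paralog in your parental stock by RT-PCR and immunoblot. Include an expressing line, such as 143B for FASTKD2, because otherwise an empty lane could just mean a failed assay. Blot both whole-cell lysate and enriched mitochondria, with a mitochondrial loading control.

Second, if the target is missing, change lines, or introduce the gene and compare with empty vector.

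Third, if a paralog is missing, say so, and discuss compensation only among the expressed members. To see what losing the target alone does, restore that paralog in parent and knockout, or repeat the edit in cells expressing both. If restoration shrinks the knockout effect, that supports compensation.

Fourth, blot the family and its associated machinery again in the clones. Removing one member can lower or raise another, making part of your phenotype indirect. Confirm that rescue resets those levels too.

Fifth, compare single and double knockouts for each transcript, following precursor and mature forms, because relatives can cooperate on one RNA and oppose each other on the next.

Finally, measure translation, since even a scarce message can sustain normal protein synthesis.

If every member is expressed and the others hold steady after editing, you may read your experiment as an ordinary single knockout.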